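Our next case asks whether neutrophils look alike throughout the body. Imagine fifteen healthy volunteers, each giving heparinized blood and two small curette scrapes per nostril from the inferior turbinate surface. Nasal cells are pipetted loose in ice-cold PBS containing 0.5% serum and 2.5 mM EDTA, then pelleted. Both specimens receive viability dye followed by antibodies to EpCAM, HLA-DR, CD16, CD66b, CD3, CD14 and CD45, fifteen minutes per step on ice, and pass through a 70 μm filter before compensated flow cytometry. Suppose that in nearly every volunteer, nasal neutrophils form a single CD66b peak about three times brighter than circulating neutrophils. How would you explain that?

The telling detail is that the nasal neutrophils form a single bright peak. A curette can draw blood, so we might wonder whether we are partly measuring circulating cells that spilled into the scrape. But those cells would go straight into ice-cold EDTA buffer and should stain much like the neutrophils in the paired blood sample. If there were many, we would see a second, dimmer peak or a shoulder, and if they dominated, the two specimens would look alike. Bleeding would therefore shrink the difference. With one peak sitting three times higher in nearly every volunteer, blood can be contributing only a small share of the nasal neutrophils, and it cannot explain the shift.

We can turn, then, to what CD66b reports. A resting neutrophil carries some on its surface and holds a larger reserve in the membranes of its specific granules. When the cell is stimulated, these granules fuse with the plasma membrane, raising surface CD66b within minutes and without new protein synthesis. To reach the turbinate surface, a neutrophil must adhere to a vessel wall, cross it, follow chemoattractants such as IL-8 through the tissue and enter an epithelium exposed to resident microbes and inhaled particles. These steps encourage granule release, and a threefold increase is a reasonable size for that response.

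We conclude that neutrophils at the nasal surface are activated and partly degranulated compared with those in the same person's circulation. The single peak suggests that this applies to the population as a whole, and its consistency across healthy volunteers points to a normal feature of the mucosa. Neutrophils do not look alike throughout the body, even in health.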